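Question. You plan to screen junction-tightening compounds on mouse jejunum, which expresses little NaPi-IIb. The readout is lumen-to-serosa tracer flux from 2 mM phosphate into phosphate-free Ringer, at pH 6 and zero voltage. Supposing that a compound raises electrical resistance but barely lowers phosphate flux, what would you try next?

Model answer. The screen treats everything that crosses as evidence about one pathway. A pooled signal exaggerates any component it is equated with. Similarly, whole-transcript RNA counts can flatter a scarce peptide when reads accumulate, for unknown reasons, in an untranslated tail.

Here the surplus is transport through cells. It inflates the apparent leak and shrinks any percentage reduction, so a useful compound could be discarded.

A sparse carrier working at its ceiling can still rival diffusion: jejunal flux favours absorption at 2 mM, whereas the directions match at 70 mM. I would therefore move phosphate and tracer to the serosal side in matched tissues, with and without compound. Wherever the directions disagree, I would treat the difference as active transport and judge tightening by the reverse flux.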